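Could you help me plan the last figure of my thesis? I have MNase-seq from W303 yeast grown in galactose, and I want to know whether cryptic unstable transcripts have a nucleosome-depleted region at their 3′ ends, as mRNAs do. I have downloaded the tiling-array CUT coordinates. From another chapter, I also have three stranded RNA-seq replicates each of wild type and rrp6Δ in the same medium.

The natural first move is to average over every downloaded coordinate. However, a sizeable minority, perhaps a fifth, may show little stabilisation in your cells. Any stable transcripts among them can bring their own 3′ depletion into the curve.

Start with your RNA-seq instead. Scale to ten million mapped reads, average replicates, and calculate (mutant + 1)/(wild type + 1) per nucleotide. Confirm CUTs with sustained ratios of about two or above. Among the rest, distinguish well-expressed nonresponders from those too faint to judge.

Make the figure show the full, confirmed and unconfirmed sets in unscaled 500 bp windows around each end, with mRNAs and stable noncoding RNAs as references. Draw your conclusion from the confirmed set, and check it at ratios of 1.5 and 2.5.

The dip may largely follow the unconfirmed entries, but evidence for that is limited, so let your split decide. If confirmed CUTs retain it, examine neighbouring genes and MNase bias. If they look flat, check independently mapped ends and report no well-defined 3′ depleted region.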